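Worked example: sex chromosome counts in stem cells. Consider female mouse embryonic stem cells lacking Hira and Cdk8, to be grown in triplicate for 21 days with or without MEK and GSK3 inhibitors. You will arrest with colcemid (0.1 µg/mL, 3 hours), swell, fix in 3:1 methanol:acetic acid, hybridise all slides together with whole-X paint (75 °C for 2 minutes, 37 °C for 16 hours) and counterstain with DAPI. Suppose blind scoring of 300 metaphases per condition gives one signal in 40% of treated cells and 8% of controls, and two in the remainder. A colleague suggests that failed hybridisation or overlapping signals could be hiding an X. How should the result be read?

I'll start with what chromosome painting relies on. It was developed on metaphase spreads from somatic cells such as lymphocytes, and needs well-separated chromosomes whose DNA can be denatured and matches the probe. Mouse embryonic stem cells provide that with a mouse X paint. Detection depends on sequence, so it doesn't matter whether an X is active, and I see little reason for Hira loss, Cdk8 loss or the inhibitors to conceal an entire chromosome after acid fixation and denaturation.

Could hybridisation still fail often enough? If every cell were XX and each X were missed independently, I would need a miss rate of about 28% to get one signal in 40% of spreads. That would also leave about 8%, or roughly 23 of 300, with no signal, and there are none. A poorly hybridised patch would tend to lose both signals, and the slides were processed together.

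Overlap, or a chromosome scattered during spreading, could produce a few false singles. But a painted X is a large object with a recognisable outline that I can check against DAPI. Even if I blamed all 8% of the control singles on these artefacts, they would have to be five times as common in treated cells prepared in the same way. That seems very unlikely.

I therefore read this as a real increase in cells carrying a single X, to about 40% of metaphases with the inhibitors against 8% without, a difference of 32 percentage points. Hidden signals may contribute slightly to either figure but cannot reasonably explain the gap. The counts describe the dividing population at day 21, and leave open how much of the increase arose through more frequent loss and how much through better growth of cells with one X.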